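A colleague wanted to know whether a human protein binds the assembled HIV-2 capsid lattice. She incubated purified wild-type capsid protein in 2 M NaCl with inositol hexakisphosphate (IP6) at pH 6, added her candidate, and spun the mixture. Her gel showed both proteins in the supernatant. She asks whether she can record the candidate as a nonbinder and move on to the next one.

Binding remains untested, because there was no pelleted lattice to carry the candidate down. Even 3 M NaCl plus IP6 leaves HIV-2 capsid protein unassembled, whereas glutamate acts within minutes. She should incubate 200 µM protein with 1 M potassium glutamate and 1 mM IP6 for an hour at 37 °C. Buffering at pH 7.0 gives cones and tubes, while pH 6 would supply mostly spheres. Since findings vary among labs, she should verify particles by electron microscopy, then repeat the binding assay in that buffer alongside a candidate-only control.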